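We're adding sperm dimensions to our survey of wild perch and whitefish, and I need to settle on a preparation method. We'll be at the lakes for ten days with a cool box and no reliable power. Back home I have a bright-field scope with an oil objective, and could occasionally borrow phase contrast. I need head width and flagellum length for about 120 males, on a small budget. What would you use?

I'd fix the milt in buffered formalin at the lake and measure it at home. It needs no power, keeps for months, and lets you remake a poor slide. Ideally, measure wet mounts under the borrowed phase contrast, which avoids drying and staining artefacts.

1. Before leaving, fill screw-cap tubes with 1 mL of 4% formaldehyde in PBS, or buy 10% neutral buffered formalin, which is the same strength.
2. Dry the vent and strip gently, discarding the first drop. Water or urine activates sperm and can swell heads and curl tails.
3. Add about 5 µL of milt straight to the tube and invert gently. Take two tubes per male, and keep them shaded and cool but never frozen, away from food.
4. At home, dilute until the cells lie separately, put about 5 µL under a coverslip and let them settle. Photograph heads at 100× with oil and flagella at 40×, with a stage micrometer image for each objective.
5. Measure 20 to 30 intact cells per male in ImageJ, using the segmented line tool for flagella. Photograph everything while you have the phase scope and measure later.

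If you can't borrow it for long enough, probably a week or two for 120 males, dry a drop of the fixed suspension on a slide, rinse off the salts gently, and stain with Giemsa or a rapid three-dip kit for your own microscope. Tails stain faintly and may need longer in the blue stain, but first compare a few stained heads with unstained ones under phase contrast. Longer Diff-Quik staining swells Russian sturgeon heads even after fixation, though your species may differ. If you can't get clear tails without swelling, try Spermac and check it the same way. Dried heads give different dimensions, so use one method for every male.

Air-dried smears made at the lake are the cheapest alternative and a useful backup, but they dry unevenly in damp weather. Buffered glutaraldehyde at about 2% is better if you might want electron microscopy, though it needs to stay cold.

Try the whole procedure on any available fish milt before you go. Heads are only around 2 µm wide, so check that your camera gives at least 30 pixels across one.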